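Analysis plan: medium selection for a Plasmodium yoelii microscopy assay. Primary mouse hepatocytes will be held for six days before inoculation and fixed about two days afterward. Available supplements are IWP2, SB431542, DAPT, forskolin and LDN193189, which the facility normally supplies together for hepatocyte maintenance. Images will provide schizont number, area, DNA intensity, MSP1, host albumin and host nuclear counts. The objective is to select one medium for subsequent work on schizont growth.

The primary endpoint will be median schizont area, from about 100 schizonts per well. Number, DNA and MSP1 will be analyzed separately, and host nuclei will flag cell loss. Albumin will play no part in selection, because well-differentiated cells can be poor hosts.

The arms will be serum-free Williams' E with B27, that base with each supplement alone, and the complete blend. Treatment will start the day after plating, with daily renewal continuing after inoculation. Each of at least three independent experiments will use one hepatocyte preparation and one sporozoite batch.

Within each experiment, we will calculate two area ratios: blend over base, and blend over its best single ingredient. The blend will be adopted only if both consistently exceed one. Otherwise we will take the best single supplement, or the base if none helps.

We will never estimate a combination by summing individual effects. For P. falciparum, this blend performs poorly even though three components are beneficial alone. Whether rodent parasites respond similarly is uncertain, so no winner is assumed.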